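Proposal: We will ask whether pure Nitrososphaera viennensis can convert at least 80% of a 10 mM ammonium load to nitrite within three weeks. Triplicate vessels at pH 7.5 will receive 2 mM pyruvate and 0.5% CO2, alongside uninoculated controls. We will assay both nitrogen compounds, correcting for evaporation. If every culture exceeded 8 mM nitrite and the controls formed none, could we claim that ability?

Review: A heavy substrate load with a modest supplement raises the possibility that the supplement gives out and growth stops unnoticed. That may well happen here. This organism spends pyruvate on peroxide removal, and at these concentrations its numbers plateau while nitrite keeps accumulating, probably because pyruvate runs short. Anyone converting nitrite to biomass would overestimate it.

That error needs an inference about cell numbers, and the proposal makes none. Its claim concerns nitrogen conversion, which is measured directly. Nitrite made by cells that have stopped dividing counts just as fully towards the target.

The stated result would support the claim. Run the experiment as written, check that ammonium lost agrees with nitrite formed, and report the percentage converted and the time taken.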